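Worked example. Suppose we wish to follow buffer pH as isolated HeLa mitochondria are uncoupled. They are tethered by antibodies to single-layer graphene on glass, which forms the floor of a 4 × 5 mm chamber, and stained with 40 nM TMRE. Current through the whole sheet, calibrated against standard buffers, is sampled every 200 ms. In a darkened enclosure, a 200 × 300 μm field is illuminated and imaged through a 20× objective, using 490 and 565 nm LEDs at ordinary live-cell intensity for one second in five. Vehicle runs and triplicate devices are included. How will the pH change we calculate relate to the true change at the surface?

The first thing I would check is whether the excitation light adds its own electrical signal, since illumination can change graphene's conductance through heating, trapped charge or desorption. Your field is 0.06 mm² on a 20 mm² sheet, so only 0.3% of the conducting area is lit, and for only a fifth of the time. A single layer absorbs about 2.3% of that light, and the buffer and glass carry the heat away readily.

Even a generous 1% conductance change within the field would alter the total by only about 0.003%. If the device responds by roughly a few percent per pH unit, that is around a thousandth of a unit. To imitate 0.1 unit, the lit patch would need to change by something like its whole conductance, which is implausible at live-cell intensities. Any fast response would also appear as a five-second ripple, well resolved by 200 ms sampling, while slow light-driven drift would appear in the vehicle runs too.

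Illuminated TMRE could also damage mitochondria and depolarize them early. That might matter for the imaged ones, but about 99.7% of the sensing area lies outside the field, so it would barely affect the current. The dye itself is dilute and present before and after the addition, making it mainly part of the baseline.

The calculated change should therefore follow the true pH change at the surface, averaged over the sheet, within your calibration accuracy and with no meaningful error from the imaging. Being an average, it will not give the peak change beneath an individual mitochondrion. This assumes the usual conditions for such a sensor, namely standards matched in ionic strength and an uncoupler dose that does not itself shift a mitochondria-free device. You can keep the illumination as planned.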